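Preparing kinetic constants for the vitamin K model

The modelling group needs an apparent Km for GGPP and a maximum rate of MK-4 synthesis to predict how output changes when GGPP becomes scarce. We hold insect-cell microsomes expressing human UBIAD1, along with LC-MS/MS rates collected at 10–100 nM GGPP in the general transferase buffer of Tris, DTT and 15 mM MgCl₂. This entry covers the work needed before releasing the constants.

1. Hold back the existing rates. Added magnesium suppresses microsomal MK-4 synthesis even though it promotes the FPP and GPP reactions, so the model could inherit a buffer effect.
2. Measure GGPP conversion at 0, 0.1, 1, 10 and 30 mM added MgCl₂ in 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and both substrates at 100 nM. Expect zero to be best. The fraction lost is 1 − (rate with supplement / rate without).
3. Repeat that series at your highest GGPP concentration, and check pH. Reports conflict, and other preparations or donor levels may respond differently.
4. Collect new initial rates in the chosen buffer, because a single correction factor may not fit the whole curve. Keep menadione well above its apparent Km of roughly 30 nM. Extend GGPP well beyond 175 nM, which is only an extrapolated estimate of its Km.
5. Fit v = Vmax[GGPP] / (Km + [GGPP]). Release the constants with the magnesium concentration, pH and preparation, since they describe those conditions.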